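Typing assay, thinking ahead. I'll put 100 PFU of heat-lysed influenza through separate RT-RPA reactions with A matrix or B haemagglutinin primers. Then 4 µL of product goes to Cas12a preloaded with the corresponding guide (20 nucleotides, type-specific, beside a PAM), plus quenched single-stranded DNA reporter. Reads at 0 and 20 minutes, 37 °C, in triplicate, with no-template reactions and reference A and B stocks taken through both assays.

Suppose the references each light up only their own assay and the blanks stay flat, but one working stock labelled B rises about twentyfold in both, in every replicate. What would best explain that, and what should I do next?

The telling detail is that reference B stays dark in the A assay, while the working stock, at the same nominal input, gives a full signal in every replicate. The difference follows the sample.

Could a heavy load of amplified DNA switch on Cas12a without matching the guide? Reporter cleavage requires the guide to pair extensively with its target, helped by PAM recognition in double-stranded DNA, so sheer quantity of unrelated DNA is not a credible source of a twentyfold rise. The reactions are also separate, so the abundant B amplicon never meets the A guide. Any primer artefacts or off-target products made from B material should arise with reference B too, and that reaction is flat. Nonspecific activation does not explain this result.

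The best explanation is that the working stock contains both influenza B and influenza A material, most likely through cross-contamination during passage or aliquoting. A simple label swap would give A alone, and contaminated common reagents would light up the blanks. Similar signals do not imply equal amounts, because RPA and the reporter reaction both saturate, allowing a minor component to look as strong as the major one.

Set that stock aside and stop using it as a B standard. Extract RNA from an unopened aliquot and, if available, its parent stock, then run an independent A/B RT-qPCR, using an A target outside the RPA amplicon. This will confirm A RNA, estimate the proportions and help locate when it entered. Sequencing can identify the source strain if needed. If only the opened tube contains A, discard that tube. If the lot contains it, replace the lot from verified seed and review the experiments that used it.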